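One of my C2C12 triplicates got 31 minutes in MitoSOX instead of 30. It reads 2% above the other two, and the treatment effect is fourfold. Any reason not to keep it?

No, keep it. An extra minute is about 3% of the staining time, and a 2% difference is within ordinary replicate scatter for MitoSOX, so it has no bearing on a fourfold effect. Note the 31 minutes in your records and analyze all three as usual.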